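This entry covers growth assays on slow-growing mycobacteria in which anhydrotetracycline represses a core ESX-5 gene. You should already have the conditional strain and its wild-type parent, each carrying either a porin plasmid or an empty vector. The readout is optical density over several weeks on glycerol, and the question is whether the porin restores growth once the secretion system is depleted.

1. Mix the 7H9 base from its ingredients, omitting copper, zinc and iron. This matters most, because either copper or zinc at the standard level can inhibit the conditional porin strain and understate rescue. Dropping copper alone is insufficient.
2. Supply 0.5% glycerol and 0.01% tyloxapol. Exclude Tween and albumin enrichment, which bring other carbon sources.
3. Compare strains within one medium, since even wild type grows less well here. If necessary, restore 40 mg/L ferric ammonium citrate, because iron is tolerated.
4. Deplete repressed cultures for three days in 100 ng/mL anhydrotetracycline. Wash all cultures, start at OD600 0.01, and redose weekly to maintain repression.
5. Grow all four strains with and without repression. Match antibiotics, since kanamycin can chelate copper.
6. Suspect metals if the unrepressed porin strain trails its vector partner. Wild type with MspA will give no warning.
7. Return each metal singly at its 7H9 level, because this guidance rests on one M. tuberculosis strain.
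8. Score rescue when the repressed porin strain matches unrepressed controls and the repressed vector strain stays inhibited. Verify glycerol dependence, continued depletion and retention of the lipid PDIM to exclude other explanations.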